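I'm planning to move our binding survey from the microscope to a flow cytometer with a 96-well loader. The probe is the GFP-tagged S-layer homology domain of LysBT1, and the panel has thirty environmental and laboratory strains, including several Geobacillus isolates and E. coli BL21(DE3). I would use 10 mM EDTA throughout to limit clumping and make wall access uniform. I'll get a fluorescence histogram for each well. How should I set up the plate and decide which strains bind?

The detail that matters is the 10 mM EDTA in every well. At that concentration this probe fails to label BL21(DE3) and G. stearothermophilus, although it labels both untreated. That is known from imaging, and you should expect it in cytometry too, since both instruments detect probe retained on cells. Your most important change is to give every strain an EDTA-free well.

1. Grow all strains to exponential phase and wash them without EDTA. Split each one, including those you expect to be negative.

2. Suspend the portions at matching densities in 50 mM Tris-HCl, pH 7.4, one with 10 mM EDTA and one without. Add 0.16 µM probe and incubate for one hour at 37°C.

3. Prepare GFP-only wells for each strain in both buffers, using a second plate as needed. Put the native host on each plate. It confirms that the probe works, but it stays labeled in EDTA and cannot warn you of losses elsewhere.

4. Wash twice. Keep EDTA out of the untreated wells' washes and the running fluid, and disperse clumps by gentle pipetting.

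5. Acquire with fixed detector settings, rinse between wells, and gate on single cells. Check under the microscope that the cells are intact. Judge each histogram against its matching GFP control.

6. Score the pairs. A shift only without EDTA is EDTA-sensitive binding, and a shift only with it is treatment-dependent binding. If both shift, either buffer detects binding. If neither does and the host labels, record no detectable binding.

7. Repeat unexpected positives with 0.16 µM of the R240A mutant, which does not label the host. Loss of signal supports attachment through that binding site. Persistent signal should be reported as possibly nonspecific.

The pairs won't reveal whether EDTA strips ligands or withdraws cations needed for attachment, and that question remains open. Book enough instrument time to run all thirty strains in both buffers.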